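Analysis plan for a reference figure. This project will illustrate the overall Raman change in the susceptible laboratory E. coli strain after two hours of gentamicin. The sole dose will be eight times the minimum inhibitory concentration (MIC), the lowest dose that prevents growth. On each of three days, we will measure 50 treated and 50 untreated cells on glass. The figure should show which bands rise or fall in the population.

We will average the cells in each group and report treated minus untreated spectra.

The dose justifies this choice. In susceptible laboratory E. coli, averaging is a concern near the MIC, where roughly half the cells show no change and gentamicin's opposing shifts offset one another. A susceptibility call in that range would warrant examining cells individually. At eight times the MIC, this strain's mean response to gentamicin remains clear, and that population response is all the figure needs to show.

Each spectrum will have its glass and fluorescence background removed and will then be normalised over 650–1750 cm⁻¹. For each day, we will calculate the mean of the 50 treated spectra and subtract the mean of that day's 50 controls. Pairing by day limits the influence of instrument drift and differences between cultures.

Positive features will be read as relative gains in band intensity, and negative features as relative losses. The caption will give the dose and exposure time. We will draw the three daily curves as thin lines and their overall mean in bold.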